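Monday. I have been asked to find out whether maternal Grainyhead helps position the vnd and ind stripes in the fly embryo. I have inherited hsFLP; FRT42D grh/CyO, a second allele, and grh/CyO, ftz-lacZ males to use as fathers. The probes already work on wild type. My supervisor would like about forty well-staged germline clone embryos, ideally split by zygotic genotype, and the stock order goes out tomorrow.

My first need is living mothers, which rules out the usual 2R ovoD chromosome. It is lethal over grh whichever FRT I use, probably through an insertion in the gene, though that is only inferred.

I'll order FRT42D ubi-GFP and cross those males to my hsFLP stock. The larvae get 37°C for one to two hours, two days running. Non-Curly virgins then go to my GFP-free fathers, and I'll pull out unlit embryos before fixing, with GFP and plain embryos alongside for reference. Unshocked mothers should give essentially only glowing eggs.

Sorting will be the slow part. I must screen 40/(dark fraction × fraction recovered at the right stage), so I need a pilot, and I'll combine probes.

I can't promise the genotype split. Half should inherit ftz-lacZ, but its stripes may not show without maternal Grh. If well under half stain, I'll validate another marker or write "zygotic genotype unknown." I'll report the range among stage-matched embryos, then check it with the second allele and deficiency fathers.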